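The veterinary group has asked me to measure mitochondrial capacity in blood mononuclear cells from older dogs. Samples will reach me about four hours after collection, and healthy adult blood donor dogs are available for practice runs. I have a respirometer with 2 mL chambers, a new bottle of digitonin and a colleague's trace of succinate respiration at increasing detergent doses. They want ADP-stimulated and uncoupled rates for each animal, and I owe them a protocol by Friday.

I cannot just take the highest point on that trace. In human PBMCs, titration with succinate and ADP is biphasic, and the peak dose drags uncoupled capacity (E) below ADP-stimulated capacity (P) over a full run. Dog cells might do likewise, so the trace only tells me what to stay under.

My plan is as follows.

1. I will load healthy donor cells at 5 million/mL or more, since sparse suspensions give low capacities. I will match the four-hour delay, because stored cells become more sensitive to digitonin.
2. Each chamber gets a single dose. I will start with 2, 3, 4, 5 and 6 µg per million cells, shifting the range if the peak requires it.
3. Digitonin goes in with pyruvate and malate. After about 15 minutes, I add ADP, glutamate and succinate and record P.
4. I titrate FCCP gently to find E, leaving out oligomycin. Both oligomycin and FCCP overshoot could mimic excess detergent.
5. I finish with rotenone and antimycin A and subtract the remaining rate from P and E.
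6. I plot both against dose and look for where they agree best while both are high.

That plot matters most. If P climbs toward E as the dose rises, ADP was not reaching every cell. If E slips under P, I have probably gone too far, because the chain has just shown that it can run faster. If both sink, I reject the dose whatever the ratio.

The expectation that E equals P rests on one laboratory's work with human cells. Phosphorylation might truly limit respiration in dogs, so if E stays above a steady P across neighboring doses, I will accept the gap. I will also retest any unusual older dog at adjacent doses and recalibrate when the lot changes.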